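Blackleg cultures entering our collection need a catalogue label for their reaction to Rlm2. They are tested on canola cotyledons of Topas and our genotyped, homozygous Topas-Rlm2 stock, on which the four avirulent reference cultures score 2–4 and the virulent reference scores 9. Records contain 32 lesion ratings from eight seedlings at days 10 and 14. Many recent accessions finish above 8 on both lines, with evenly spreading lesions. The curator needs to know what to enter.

Label these accessions virulent on Rlm2, using the scores already recorded. Large lesions are ambiguous when a tester is unvalidated or its background expresses resistance weakly, because some avirulent cultures can then produce them too. Our stock carries the gene in Topas and restricts several different avirulent references, so that concern does not apply.

1. Confirm that each culture passed about 8 on plain Topas by day 14, which shows that the inoculum worked. Repeat any that fell short.

2. Take the cutoffs from the reference cultures, since the resistant range differs among genes.

3. Look over the individual ratings from both days, as a mean can hide mixed reactions. Even, steady spread is ordinary susceptibility.

4. Enter "virulent" where Topas-Rlm2 is about as diseased as Topas, because the gene gave no protection. Enter "avirulent" where it matches the avirulent references.

5. Close the record without testing another background, because clear results on a validated line are sufficient. Note the assay used, so that nobody mistakes the label for a prediction of field losses.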